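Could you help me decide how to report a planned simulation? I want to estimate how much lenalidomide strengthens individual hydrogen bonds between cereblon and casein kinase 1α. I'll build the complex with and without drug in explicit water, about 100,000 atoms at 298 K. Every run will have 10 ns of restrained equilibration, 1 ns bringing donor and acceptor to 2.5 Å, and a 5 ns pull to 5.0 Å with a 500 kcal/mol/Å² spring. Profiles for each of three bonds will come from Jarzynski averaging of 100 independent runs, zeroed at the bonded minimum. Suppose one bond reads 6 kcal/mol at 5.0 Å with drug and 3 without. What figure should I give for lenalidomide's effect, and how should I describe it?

Report about 3 kcal/mol, with a confidence interval from bootstrapping both sets of runs. You could write: "Lenalidomide raises the free energy needed to stretch this hydrogen bond from its minimum to 5.0 Å from 3 to 6 kcal/mol."

The subtraction is fair because both profiles use the same coordinate, reference state and endpoint. Your spring holds the distance to roughly 0.03 Å, so it barely blurs the profile. Jarzynski averages can run high when low-work trajectories are missed, but 100 slow pulls over just 2.5 Å should be adequate for such a local change. With a work spread of 1 to 2 kT, the bias would be roughly a tenth of a kcal/mol or less, and it has the same sign in both systems.

The figure describes the bond's resistance to rupture within the complex, including the contributions of water access and neighbouring contacts. Give each of the three bonds its own value in those terms, since the drug's effect on overall binding free energy is a different quantity.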